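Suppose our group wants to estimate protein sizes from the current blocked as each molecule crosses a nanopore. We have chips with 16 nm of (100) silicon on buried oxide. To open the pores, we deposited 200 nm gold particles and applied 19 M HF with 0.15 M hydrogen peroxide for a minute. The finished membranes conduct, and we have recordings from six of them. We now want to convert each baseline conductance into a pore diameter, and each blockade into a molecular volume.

Both conversions assume a round hole, and this bath may well have cut slits. You learned that pores run straight when [HF]/([HF] + [H2O2]) exceeds 0.7, but that rule comes from bulk silicon. Here the gold soon meets oxide, and the plentiful oxidant probably keeps it etching sideways. The cut stays under 10 nm wide, yet can run for micrometers. Your conductance formula will still return a diameter, and every protein volume will inherit the error.

So first survey SEM fields several micrometers across. If you find slits, remake the chips with about 20 mM peroxide, keeping the HF concentrated. Mix fresh water, 49% HF and 30% peroxide at 160:320:1 by volume, protect exposed backside oxide, and etch for about 60 seconds. Use 10–20 µL drops and full HF precautions, because a small splash can kill.

The evidence for this concentration is qualitative, so inspect a test chip and halve the peroxide if slits persist. Once you see circular oxide undercuts, measure diameters by TEM, expecting 4–5 nm. Then record your proteins.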